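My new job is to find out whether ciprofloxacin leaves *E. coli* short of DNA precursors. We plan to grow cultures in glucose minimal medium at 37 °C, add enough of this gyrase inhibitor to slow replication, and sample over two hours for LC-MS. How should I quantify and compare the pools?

The drug acts on the process that spends the molecules I'm measuring. When spending drops and manufacture carries on, an intermediate tends to build up. A harmful treatment can hide that by changing whatever the measurement is divided by.

Ciprofloxacin doesn't target ribonucleotide reductase, so dNTP manufacture may continue while forks stall. Yet dead, emptied cells would lower dNTPs per unit biomass, and any increase in NTPs would lower dNTP/NTP ratios. Either way, I could report a shortage in cells that have plenty.

My working prediction is therefore modest accumulation. With this drug it can involve the pyrimidines, whereas hydroxyurea-treated *Sulfolobus* can lose dCTP and gain the other three relative to NTPs. Reports are mixed, so I'll have to establish our own pattern.

I'll sample several doses and times, down to the gentlest that slows replication, recording viability, DNA content and intact cell counts. From equal cell numbers I'll measure all four dNTPs and all four NTPs. The first calculation will be summed NTPs per intact cell. If that matches the untreated value, I can normalize to the sum. If it moves either way, I'll compare dNTPs per intact cell.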